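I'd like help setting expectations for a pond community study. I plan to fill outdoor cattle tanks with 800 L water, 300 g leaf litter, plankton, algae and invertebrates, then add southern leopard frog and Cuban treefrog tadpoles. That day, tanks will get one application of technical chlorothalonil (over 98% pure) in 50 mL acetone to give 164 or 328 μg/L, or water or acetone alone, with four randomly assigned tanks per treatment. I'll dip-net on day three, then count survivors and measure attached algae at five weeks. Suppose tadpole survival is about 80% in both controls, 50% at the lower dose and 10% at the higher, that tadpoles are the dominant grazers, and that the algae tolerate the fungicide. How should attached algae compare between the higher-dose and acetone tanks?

Attached algae reflect the balance between growth and grazing. Chlorothalonil usually leaves pond water within days, but tadpoles killed by that pulse are not replaced, so grazing stays low for the rest of the experiment. At 10% survival against 80%, the higher-dose tanks keep only an eighth as many of their main grazers. Those survivors may grow larger with less competition, but each would have to eat roughly eight times as much to close the gap, which is unlikely.

You should therefore find clearly more attached algae in the 328 μg/L tanks than in the acetone tanks at five weeks, as an indirect result of losing tadpoles. The lower dose will probably fall between them.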